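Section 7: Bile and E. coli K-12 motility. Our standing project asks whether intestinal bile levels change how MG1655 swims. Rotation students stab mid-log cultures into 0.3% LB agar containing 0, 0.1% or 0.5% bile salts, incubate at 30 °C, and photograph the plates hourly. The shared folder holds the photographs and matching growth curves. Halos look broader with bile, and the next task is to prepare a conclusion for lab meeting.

Announcing that bile increases motility could credit the cells with a change in the plate. Even our lowest dose can soften 0.3% agar. The evidence comes from one preparation and supplies no correction factor, so take these precautions.

1. Pour each bile dose with 3.0, 3.5, 4.0 and 4.5 g/L agar. Compare timed bead sinking against the bile-free 0.3% control at 30 °C, because our batch needs its own check.
2. Select the closest firmness. Matching halos would erase the effect we seek.
3. Assay neighbouring concentrations with and without bile, and plot expansion rate against firmness. One shared curve means softening could explain the result.
4. Gently wash cells grown with and without bile, immediately stab plain plates, and read early. The gels are now identical, but cells may recover, so a negative result cannot exclude an effect.
5. Film cells kept in each broth, scoring motile fraction and path length per second. Trust this most, because exposure continues without any gel.

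Until then, report increased spreading of unresolved cause.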